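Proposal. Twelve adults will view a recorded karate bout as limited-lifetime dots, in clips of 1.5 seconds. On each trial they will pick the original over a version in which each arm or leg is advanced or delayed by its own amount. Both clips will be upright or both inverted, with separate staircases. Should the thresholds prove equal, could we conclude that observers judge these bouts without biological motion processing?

Review. The inference rests on a handicap having no effect, yet that handicap is applied to two stimuli with a great deal in common. A discrimination threshold reports how different the alternatives appear. It can stay put while perception of both deteriorates badly.

In your altered bout, every arm still bends like an arm and every leg like a leg. The likely consequence is that observers see people in both clips, and inversion impairs the two similarly. That explanation is unproven, but this kind of scrambling does give approximately equal thresholds in point-light fights. You would risk denying a process that your observers are using.

To obtain the cost, put the joints of each limb out of step with one another. Use headless figures with three randomly chosen limbs throughout. Draw three offsets from −kS/2 to +kS/2, with S the clip length and k the staircased strength, and deal the same three to each limb's three joints in a new order. Keep your present scheme as a matched control by giving each whole limb one of those offsets. Then divide each observer's inverted 75 percent threshold by the upright one, expecting about one for the control and about two for within-limb scrambling.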